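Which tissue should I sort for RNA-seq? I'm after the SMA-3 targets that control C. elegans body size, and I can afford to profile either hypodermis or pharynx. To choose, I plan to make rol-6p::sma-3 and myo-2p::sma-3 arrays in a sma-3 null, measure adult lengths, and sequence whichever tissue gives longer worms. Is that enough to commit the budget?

Most people would run exactly that two-way contest, but it can send the money to the wrong tissue. A rol-6p::sma-3 array can fail to lengthen the mutant even though the same plasmid improves rescue when mixed with pharyngeal ones. Whether that reflects molt-linked cycling or generally low output is an open question.

Make elt-3p::gfp::sma-3 your first hypodermal construct, at 5–50 ng/μL, with native-promoter sma-3 as the benchmark. A gain of around 20 percent over array-free siblings is a reasonable expectation. Score at 96 and 120 hours after egg laying at 20°C.

Experience is mixed across labs, so test rol-6, elt-3 and the native promoter yourself on a shared cassette, with equal doses, one marker and several healthy lines each. A rol-6 construct that rescues is fine to use. If yours doesn't, add it to myo-2p::sma-3 plus marg-1p::sma-3 and see whether the trio beats the pair.

Hold the sequencing order until then. If a hypodermal construct adds length in either test, go ahead with the hypodermis as a justified choice.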